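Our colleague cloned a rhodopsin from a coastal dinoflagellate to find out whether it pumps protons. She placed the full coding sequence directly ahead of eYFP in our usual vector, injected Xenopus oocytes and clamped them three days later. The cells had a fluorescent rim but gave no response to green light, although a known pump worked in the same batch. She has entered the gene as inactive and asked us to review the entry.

The entry should read "undetermined." A fluorescent protein joined directly to the C terminus can silence a working rhodopsin, and so can a small epitope. The rim only shows where the protein is. Simply deleting eYFP may not settle matters, because poor surface delivery also suppresses current.

She should compare her fusion with two new constructs in the same batches. One is untagged, with its native C terminus. The other contains, in order, residues 1–105 of the rat gastric H+/K+-ATPase β-subunit, the first ten residues of Coccomyxa rhodopsin, her candidate minus any predicted targeting peptide, the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 endoplasmic reticulum export signal.

She should inject about 30 ng of cRNA, incubate for two to three days at 16°C with 1 µM all-trans-retinal, and record from −120 to +30 mV beside the known pump. Current restored by tag removal alone implicates the tag. If everything stays silent, she needs an independent assay with untagged protein. This design rests on essentially one protein, so it is a starting point.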